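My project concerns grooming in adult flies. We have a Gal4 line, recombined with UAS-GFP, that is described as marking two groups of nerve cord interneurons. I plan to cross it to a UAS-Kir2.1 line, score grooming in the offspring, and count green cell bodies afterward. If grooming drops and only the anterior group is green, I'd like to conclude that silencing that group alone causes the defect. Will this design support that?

Not by itself, because a cell without visible GFP may still express Kir2.1, or may have done so earlier.

Your cross leaves one copy of the driver-reporter chromosome. With RRa-Gal4 in third instar larvae, that dosage labels essentially only aCC, while two copies reveal RP2 as well. Findings on this vary among labs, and for your line in adults it is a possibility to check.

Raise one-copy and two-copy flies together, stain their nerve cords for GFP, and count both groups with the same acquisition settings. If the posterior group appears with one copy, your cross isn't specific. If it appears only with two, the line can reach those cells, and their darkness in your cross doesn't clear them.

Next, look for Kir2.1 expression or activity in the posterior cells in the actual behavioral genotype, and examine earlier stages too. Use controls with matching driver and reporter dosage.

Run the grooming assay, attribute any defect to cells targeted by the line, and name the anterior group once those checks exclude the other.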